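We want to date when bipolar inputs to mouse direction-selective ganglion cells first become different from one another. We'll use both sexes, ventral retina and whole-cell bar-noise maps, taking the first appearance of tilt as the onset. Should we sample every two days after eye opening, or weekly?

Either schedule would track an aggregate, which can hold steady while its constituents change. In Arabidopsis carrying extra thiamin genes, total transcript can look normal despite active transgenes, probably because native copies are turned down.

Your current likewise merges overlapping inputs. If their shapes diverge before their timing does, you'll date the onset too late, or miss it.

In models, differences in field size, orientation or surround give nearly as much selectivity as kinetic differences, without any recognisable sign in the postsynaptic map. So base the series on glutamate imaging of individual terminals. At each age, use 20 µm bars at several orientations and regress width, elongation, surround and kinetics against position along the preferred axis. Pilot weekly, then sample every two days wherever a gradient emerges.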